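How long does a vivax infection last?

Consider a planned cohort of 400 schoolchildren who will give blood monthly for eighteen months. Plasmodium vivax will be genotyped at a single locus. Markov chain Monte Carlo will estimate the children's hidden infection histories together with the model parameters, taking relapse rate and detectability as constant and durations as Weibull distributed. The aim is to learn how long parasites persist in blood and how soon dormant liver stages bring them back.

The posterior means cannot simply be read off as the answer. Applied to simulated single-locus vivax cohorts, this model consistently returns blood-stage durations and times to relapse that are shorter than the truth. A likely, though unproven, explanation is that it reads one long infection as several brief ones linked by relapses.

Interpretation therefore starts with data whose answer is known. Simulate a few cohorts with the study's monthly visits, detectability and fitted shape k, first at the estimated mean duration and then at about three times that mean. For each mean d, the Weibull scale is d/Γ(1+1/k). An estimate of 30 days, for example, calls for simulations at 30 and about 90 days. The longer setting reveals whether lengthy infections could also produce a small estimate. Refit without altering the priors, and compare both quantities with their true values.

Recovery at both settings justifies ordinary reporting. Substantial errors in both directions mean that the quantity is poorly identified and supports no bound. Where the refits run short, the real means may lie well above the upper credible limits, so present the field estimates as probable lower bounds.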